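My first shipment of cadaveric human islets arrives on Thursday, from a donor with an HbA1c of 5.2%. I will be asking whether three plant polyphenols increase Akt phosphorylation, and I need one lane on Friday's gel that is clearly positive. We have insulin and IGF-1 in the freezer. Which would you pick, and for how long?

Pick IGF-1, but pair it with MSDC-0160. A normal HbA1c does not guarantee responsive islets: after isolation and shipping, lingering mTOR/S6K1 feedback often helps keep either hormone from activating Akt. MSDC-0160 turns mTOR down and can bring back phosphorylation at Thr308 and Ser473. Following overnight recovery, apply both for 90 minutes, using 100 ng/mL IGF-1 with 10, 20 or 50 µM drug. Reports are not unanimous, so confirm that the pair raises phospho-Akt/total Akt beyond vehicle and either agent, and settle on the least drug that does so at both sites.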